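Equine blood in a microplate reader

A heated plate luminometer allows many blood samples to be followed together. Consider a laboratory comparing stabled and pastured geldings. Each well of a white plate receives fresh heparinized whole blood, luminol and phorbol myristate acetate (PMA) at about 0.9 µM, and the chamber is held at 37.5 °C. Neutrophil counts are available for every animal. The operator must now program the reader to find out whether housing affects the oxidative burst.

Program a reading every 5 minutes for at least 90 minutes. Under these conditions, equine blood glows most brightly at around 50–60 minutes, whereas pig or deer blood peaks at about 10–15. A half-hour program therefore captures only the rise, understates peak and total output, and makes slow responders appear weak. The equine timing rests on limited evidence and may depend partly on assay conditions, so run a pilot plate with a few animals. Confirm that every stimulated curve turns downward, and lengthen the program if any maximum lies among the final readings.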